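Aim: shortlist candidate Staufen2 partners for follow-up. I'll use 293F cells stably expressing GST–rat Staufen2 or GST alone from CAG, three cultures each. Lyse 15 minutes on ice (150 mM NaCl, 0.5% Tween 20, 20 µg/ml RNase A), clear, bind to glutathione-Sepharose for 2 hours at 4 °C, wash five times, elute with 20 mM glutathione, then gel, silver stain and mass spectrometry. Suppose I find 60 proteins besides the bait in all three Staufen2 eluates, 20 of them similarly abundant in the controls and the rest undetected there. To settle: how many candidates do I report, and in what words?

I first considered whether RNA bridges would survive. Your RNase A is roughly 1.5 µM and keeps working during binding, giving it over two hours rather than 15 minutes. That should cut most exposed RNA even in the cold, but Staufen2-bound duplexes and ribosomal RNA can persist at this salt concentration. Some hits may therefore be indirect, which is acceptable in a shortlist.

Tagging and overexpression could also favour unnatural partners. As a rough illustration, raising free bait from 0.1 to 1 µM takes a partner with a 10 µM dissociation constant from 1% to 9% bound. Such weak complexes usually dissociate within seconds, however, against many minutes of washing. Some may survive through avidity, and GST alone won't reveal them, but this would only undermine a claim of endogenous association, which your follow-up will test.

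Report 40 candidates, listing the 20 shared proteins as background. I would write: "Forty candidate partners co-purified with overexpressed GST–rat Staufen2 from RNase A-treated 293F lysates in all three cultures and were not detected in GST-only controls. Whether these associations are direct, independent of RNA or present at endogenous Staufen2 levels remains to be tested."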